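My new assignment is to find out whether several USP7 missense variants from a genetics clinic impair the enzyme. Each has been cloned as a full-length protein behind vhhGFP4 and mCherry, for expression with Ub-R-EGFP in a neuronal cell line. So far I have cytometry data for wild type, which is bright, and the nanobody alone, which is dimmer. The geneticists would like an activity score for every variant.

Normally I would subtract the nanobody signal and divide by wild type, but that could score a dead variant as healthy. A tightly tethered enzyme can stabilize this reporter almost fully without catalysis, beyond what the nanobody does alone. Subtracting a dead fusion instead would leave me hardly any range.

I need weaker binding before I score anything. I will put R35Q into vhhGFP4 and test it with wild type, an active-site mutant and no enzyme. Wild type should clearly exceed both controls and untethered USP7. If the dead fusion is still bright, I will switch to E103Q.

Variants may also differ in expression. For each, I will bin cells logarithmically by mCherry, fit a four-parameter logistic curve to mean EGFP versus mean mCherry, and read off M, the mCherry needed to reach an EGFP threshold set from untransfected cells. The score is M(wild type)/M(variant).

This approach rests on truncated enzymes in 293T cells, so my controls must establish it here. Even a normal score cannot exclude faulty recognition of natural substrates.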